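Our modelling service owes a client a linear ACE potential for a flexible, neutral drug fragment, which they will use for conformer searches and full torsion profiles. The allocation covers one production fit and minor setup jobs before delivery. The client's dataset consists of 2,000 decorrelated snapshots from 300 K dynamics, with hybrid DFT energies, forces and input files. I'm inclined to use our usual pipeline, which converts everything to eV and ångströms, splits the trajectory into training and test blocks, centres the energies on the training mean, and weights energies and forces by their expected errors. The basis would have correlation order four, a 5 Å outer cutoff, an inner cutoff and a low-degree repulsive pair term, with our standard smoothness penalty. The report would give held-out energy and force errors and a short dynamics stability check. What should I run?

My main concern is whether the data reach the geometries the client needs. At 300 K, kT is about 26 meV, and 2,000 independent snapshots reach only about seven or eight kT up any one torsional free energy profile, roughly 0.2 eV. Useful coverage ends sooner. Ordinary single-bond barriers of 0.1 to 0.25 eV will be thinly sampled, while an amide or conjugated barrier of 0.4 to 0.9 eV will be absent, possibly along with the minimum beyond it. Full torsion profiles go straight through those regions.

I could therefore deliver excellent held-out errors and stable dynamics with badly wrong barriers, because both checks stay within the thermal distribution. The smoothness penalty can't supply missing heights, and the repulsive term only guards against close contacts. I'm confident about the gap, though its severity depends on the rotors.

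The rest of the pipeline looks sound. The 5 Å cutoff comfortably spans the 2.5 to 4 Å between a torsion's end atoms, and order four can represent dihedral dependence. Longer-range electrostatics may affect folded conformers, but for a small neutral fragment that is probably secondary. Centring needs a second look, however. Is it only a shift of zero, or does it change what gets fitted? The interaction terms vanish for separated atoms, so subtracting the mean leaves them no binding well to build, and the coefficients will differ.

General principles don't say whether that harms an intact molecule. Experimental evidence on linear ACE suggests that it can, with unsampled torsion barriers turning into spurious drops despite slightly better held-out errors. Fits referenced to free atoms tend to keep the barrier, though they may overestimate it, and support for this is limited.

I'll calculate ground-spin-state atomic energies using the client's input settings, subtract their sum from every total energy, and fit those binding energies with the forces, without centring or an intercept. The coverage gap still matters, so I'll label a modest set of constrained torsion geometries for training. I'll withhold one complete scan and compare it with the fitted profile, which should expose an inverted barrier on that rotor before delivery.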